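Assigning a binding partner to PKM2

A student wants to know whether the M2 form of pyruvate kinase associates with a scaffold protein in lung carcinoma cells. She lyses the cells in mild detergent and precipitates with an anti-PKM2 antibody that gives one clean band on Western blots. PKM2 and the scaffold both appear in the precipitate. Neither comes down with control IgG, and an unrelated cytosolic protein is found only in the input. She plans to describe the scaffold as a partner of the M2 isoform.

She must first establish what her antibody captures. PKM1 differs from PKM2 by one alternative exon, and an antibody that distinguishes them when denatured may bind both in native lysate. Partners of PKM1 would then be credited to PKM2. Her controls detect stickiness and carryover, so they would pass either way.

1. Compare the antibody's target region across related proteins, and obtain a selective blotting antibody for each plausible cross-reactor, here PKM1.
2. Probe the input, IgG and immunoprecipitate (IP) lanes for the scaffold, PKM2 and PKM1. Use duplicate membranes, because the isoforms migrate together.
3. Include PKM1 even if it seems absent from the input. Precipitation can concentrate an undetectable protein into a clear band.
4. Repeat the IP in PKM2-knockout lysate under identical conditions, using cells that can still make PKM1. This is the decisive step, because PKM1 in a wild-type IP could reflect either direct capture or mixed oligomers with PKM2. Knockdown is less convincing because some bait remains.
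5. Compare PKM1 in the two inputs. Losing PKM2 can raise PKM1, so the knockout may exaggerate normal cross-capture.

If PKM1 and the scaffold vanish from the knockout IP while remaining in its input, scaffold recovery depends on PKM2. If both persist above IgG, the antibody cross-reacts, and PKM1 may also associate with the scaffold. Association with PKM2 remains possible, but the isoform should be reported as unresolved.

To settle it, use another antibody validated by knockout IP, or pull down each tagged isoform separately at comparable expression. Precipitating the scaffold and blotting for each isoform provides a further check.

Evidence on how often antibodies behave this way is thin, so test the one in hand. These controls are qualitative and show neither how much of the wild-type signal comes from each isoform nor whether binding is direct.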